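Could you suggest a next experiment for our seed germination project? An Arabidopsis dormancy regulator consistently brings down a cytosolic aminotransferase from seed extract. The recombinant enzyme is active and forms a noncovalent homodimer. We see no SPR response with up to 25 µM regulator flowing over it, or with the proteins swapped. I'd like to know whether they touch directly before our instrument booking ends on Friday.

Extracts can hold lone subunits that are scarce in concentrated preparations. Your regulator may recognize their pairing surface, which both SPR arrangements left buried.

Tomorrow, amine-couple the enzyme sparsely with gentle activation. Give it 30–60 seconds of 10 mM glycine at pH 3, lowering toward pH 2 if necessary, and restore running buffer. Proceed once the immobilized signal settles at half, indicating monomers, then titrate the regulator again. Abandon the hit only if that verified surface is also negative. Experience with this is limited, so check any binding against unrelated analytes and an unrelated acid-treated protein.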